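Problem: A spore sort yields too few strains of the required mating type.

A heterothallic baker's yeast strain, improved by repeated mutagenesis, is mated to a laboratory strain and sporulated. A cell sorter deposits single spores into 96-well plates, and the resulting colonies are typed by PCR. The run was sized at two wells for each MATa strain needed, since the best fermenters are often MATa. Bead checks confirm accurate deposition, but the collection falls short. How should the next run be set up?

Resize the run from the MATa fraction among all viable colonies of this cross. Type 50–100 without selecting for fermentation, include late growers, and calculate the fraction, p, with its binomial interval.

A sorter can deposit spores impartially, but only survivors get typed. A mutagenized parent may carry rearrangements or harmful mutations that remove one mating type disproportionately, so 1:1 is unverified. MATa can also be enriched among good fermenters while remaining scarce overall.

For k strains, expect to type k/p colonies. For about 95% assurance, choose the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5. Use the lower confidence limit of p for a cautious budget. Then divide n by the fraction of wells that yield usable colonies. If p were one quarter and half the wells grew, each MATa strain would take eight wells on average.

Confirm types against both mating testers, and compare the new fraction with the planning value. A skew alone does not prove spore death, and another parental pair needs its own estimate.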